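A hurried reader of an eye scan may see a dark gap beside the optic nerve and diagnose torn tissue. Yet intact collagen can alter light's polarization so that a conventional scanner misses the reflection. The gap recurs in slice after slice, because every slice uses the same detector.

Mouse geneticists meet similar false reassurance. An attempted gene replacement can leave a normal copy beside the mutant one. In animals with one engineered chromosome, DNA blots and sequencing both look right, since the other chromosome supplies normal sequence anyway. In both fields, several confirmations rest on a single weakness.

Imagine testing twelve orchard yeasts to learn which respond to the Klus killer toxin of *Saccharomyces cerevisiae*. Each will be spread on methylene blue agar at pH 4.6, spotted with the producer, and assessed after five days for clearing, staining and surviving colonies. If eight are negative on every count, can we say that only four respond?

Ask whether one thing could slip past every measurement. If it could, their agreement is no protection against it. Clearing, staining and colony counts resemble the repeated slices, since all view one property, here death or arrested growth. A living but altered yeast is like the spare gene copy, which leaves each result looking normal. Four could be an undercount.

What might be missing has to come from observation. A strain of *Kodamaea ohmeri* passes all three tests against Klus, yet develops a late, raised white halo enriched in elongated cells. Nobody knows how common this is, so the eight need checking. Incubate longer, perhaps looking every two days for two weeks, although that schedule is untested. Count elongated and normal cells near the spot and far away. Because starvation can also lengthen cells, include a producer cured of its toxin, and blame the toxin only for changes absent around that control.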